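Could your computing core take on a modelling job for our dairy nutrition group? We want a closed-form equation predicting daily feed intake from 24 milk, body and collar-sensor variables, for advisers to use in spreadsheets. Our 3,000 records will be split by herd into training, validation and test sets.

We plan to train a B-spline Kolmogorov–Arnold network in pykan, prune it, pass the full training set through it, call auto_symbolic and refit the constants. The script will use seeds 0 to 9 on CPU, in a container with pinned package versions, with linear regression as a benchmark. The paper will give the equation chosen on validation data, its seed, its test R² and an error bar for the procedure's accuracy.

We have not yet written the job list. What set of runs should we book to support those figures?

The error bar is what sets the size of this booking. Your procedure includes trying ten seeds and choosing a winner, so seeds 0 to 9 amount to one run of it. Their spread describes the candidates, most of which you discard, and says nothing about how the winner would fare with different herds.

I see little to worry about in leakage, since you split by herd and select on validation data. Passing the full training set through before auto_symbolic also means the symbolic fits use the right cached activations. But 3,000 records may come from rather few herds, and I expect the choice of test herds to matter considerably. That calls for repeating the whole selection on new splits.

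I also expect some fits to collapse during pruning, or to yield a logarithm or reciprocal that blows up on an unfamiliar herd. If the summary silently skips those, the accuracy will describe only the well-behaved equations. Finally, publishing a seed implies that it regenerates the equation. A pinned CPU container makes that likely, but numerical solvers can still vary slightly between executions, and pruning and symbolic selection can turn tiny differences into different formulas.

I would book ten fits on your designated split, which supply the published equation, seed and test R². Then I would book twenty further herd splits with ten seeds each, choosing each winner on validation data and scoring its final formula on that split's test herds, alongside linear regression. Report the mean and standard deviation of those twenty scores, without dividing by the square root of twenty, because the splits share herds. Any winner that fails on its test herds stays in those results.

What would show whether a seed fixes its equation? Repeating only the winner would not be enough. One network may have a clear best function on every edge, while another has near ties that rounding noise can tip, so a stable seed cannot vouch for the rest. I also need to know whether any difference arises in training or in conversion.

On the designated split, I would therefore take the best, a middling and the worst seed by validation score, and rerun each six times in fresh containers, through auto_symbolic and refitting. Save every network and equation as it is produced, and compare their predictions on the validation herds. Matching networks with differing equations would place the instability in conversion.

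That makes 228 network fits and 21 quick regressions. Report the spread within seeds and the number of failed conversions beside your error bar, and publish the saved coefficients, since the seed may not recover them.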